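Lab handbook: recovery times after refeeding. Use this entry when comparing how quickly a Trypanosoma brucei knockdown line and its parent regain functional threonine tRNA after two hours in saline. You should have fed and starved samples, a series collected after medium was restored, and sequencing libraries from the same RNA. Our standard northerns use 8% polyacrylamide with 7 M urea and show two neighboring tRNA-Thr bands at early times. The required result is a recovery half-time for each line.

On these gels, tRNA-Thr without its CCA tail runs slightly above the intact molecule, even though it is three nucleotides shorter. The reason is not established. If you treat the lower band as trimmed, recovery will look like continuing damage, and the half-time will be meaningless.

1. Probe the tRNA body in fed, starved and refed lanes on one blot. The band that comes with starvation and goes with feeding is your candidate for trimmed tRNA.
2. Test the ends in both lines, because this is what establishes identity. Incubate deacylated starved RNA with CCA-adding enzyme, CTP and ATP, alongside a control without enzyme. Repair should move the upper band down to the mature position.
3. Apply mild alkali to one aliquot, and reprobe the blot for leader and trailer regions. Charged tRNA and precursors can also run high, but alkali removes the charging shift and the probes reveal precursors.
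4. Score reads as having full, partial or absent tails, remembering that the tail is missing from the genome. Compare only trends with the blot, since library preparation is biased.
5. Use matched transcripts with and without the tail as markers, since a ladder cannot identify these bands. They offer support only, as they are unmodified.
6. Proceed only when the end test, reads and time course agree. Calculate f = trimmed / (trimmed + intact) from background-corrected signals. Omit the 3′ half near 37 nucleotides, which can linger for two hours after refeeding and would distort the curve.
7. Calculate R(t) = [f(t) − f(fed)] / [f(starved) − f(fed)], which corrects for different starting levels. Interpolate the time at which R reaches 0.5, and compare lines across independent cultures. Sample early, because recovery is rapid.

Repeat the assignment whenever you change the tRNA or gel recipe, because the order may differ.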